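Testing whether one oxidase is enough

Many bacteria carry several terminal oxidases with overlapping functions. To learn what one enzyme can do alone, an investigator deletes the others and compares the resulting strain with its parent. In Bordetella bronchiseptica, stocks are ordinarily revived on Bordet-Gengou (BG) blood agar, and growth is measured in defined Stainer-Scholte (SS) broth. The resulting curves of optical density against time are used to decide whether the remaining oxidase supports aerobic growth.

A flat curve, accepted at face value, can lead to a fully sufficient oxidase being called inadequate. B. bronchiseptica retaining only the aa3-type enzyme Cta1 does not grow when transferred from BG into SS broth. Yet it grows nearly as fast as wild type if it first forms colonies on SS agar. Before blaming the deletions or invoking a suppressor, therefore, try a solid version of the broth.

Solidify SS with about 1.5% agar, keeping the supplement unchanged. Revive the mutant on BG at 37°C for 72 hours, begin wild type one day later, and examine hemolysis. Restreak representative colonies of both once on the SS plates. Incubate at 37°C and inspect daily until they can be picked, provisionally two to three days. Use single colonies to seed at least three independent broth starters per strain, shake at 37°C, and dilute the grown cultures to an OD600 of 0.1, approximately 3.5 × 10^8 CFU/mL.

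Measure viable counts as well as turbidity, preferably on SS agar. BG also serves for counting if given 72 hours. Cultures in ambient air enter stationary phase at around 12 to 18 hours, and beyond about 30 hours they lose viability with little change in OD600.

With an uncharacterized mutant, run equal-density inocula from both agars beside wild type. If only the SS agar inoculum of the mutant grows, culture history is the likely explanation. If neither grows, a true defect in that broth is more probable. Sequence any recovered culture against its parent to look for secondary mutations.

The intermediate plate separates a change in nutrition from the change to liquid, but why it helps is unknown. Support is qualitative and limited to one background. The difficulty has not been reported for wild type, single-locus deletions, or Cyd1-only and Cyo1-only strains, so its relevance elsewhere must be tested.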